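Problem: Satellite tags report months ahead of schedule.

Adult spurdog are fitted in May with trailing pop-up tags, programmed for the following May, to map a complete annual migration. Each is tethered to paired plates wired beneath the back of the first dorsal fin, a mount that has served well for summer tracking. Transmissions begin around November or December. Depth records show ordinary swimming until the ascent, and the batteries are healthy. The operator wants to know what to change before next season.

Likely cause: The wires have worked out through the thin muscle, presumably under the tag's drag. This takes roughly six to seven months, so shorter deployments can hide it.

Check: Separate these endings from recaptures, sensor faults and constant-depth releases, which can mean death. Retrieve a tag if you can. If it still carries its harness and plates, suspect pull-through.

Remedy: Anchor the front wire in cartilage. Shift both plates forward so that their front holes cover the base of the first dorsal spine. Drive a hollow needle across through the firm cartilage where the spine begins, missing both the hard spine and the backbone. Because there is no established depth, find this path first by dissecting a carcass of matching size. Run the second needle parallel through muscle, one hole spacing behind, then thread the wires and fasten the plates.

Limits: This mount can last a year, but the evidence is sparse and comes from pregnant females. Smaller fish and longer deployments are untested, so inspect every recapture for shifted wires.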